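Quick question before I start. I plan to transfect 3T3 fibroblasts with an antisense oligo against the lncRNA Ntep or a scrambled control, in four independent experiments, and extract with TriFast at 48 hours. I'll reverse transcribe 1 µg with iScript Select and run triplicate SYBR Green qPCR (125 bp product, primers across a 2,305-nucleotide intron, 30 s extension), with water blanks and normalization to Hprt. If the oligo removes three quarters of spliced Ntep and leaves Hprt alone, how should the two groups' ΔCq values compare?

The first thing I look at is that intron, because SYBR Green reports any double-stranded product and TriFast preparations can carry a little genomic DNA. If that DNA amplified, it would add the same background to both groups and make the knockdown look smaller. But the genomic product would be about 2,430 bp, against 125 bp from spliced cDNA, and with a 30 s extension it would compete very poorly. The same goes for unspliced RNA. An unrelated transcript would need good sites for both primers close together, and nothing here suggests one. Your water blanks and the usual melt curve will cover primer dimers and stray products, so I would expect the signal to follow spliced Ntep.

That leaves the arithmetic. Removing three quarters leaves one quarter of the template, and at close to 100% efficiency it takes two extra doublings to reach threshold. Hprt stays put, so with ΔCq defined as Cq for Ntep minus Cq for Hprt, the antisense group should be about 2 cycles higher than the scrambled group. For example, a control ΔCq of 5 would become 7. At 90% efficiency the gap would be about 2.2 cycles, which is practically the same.

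Average the triplicates within each experiment and compare the four pairs of ΔCq values. You should get a ΔΔCq near +2, corresponding to relative expression of about 0.25.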